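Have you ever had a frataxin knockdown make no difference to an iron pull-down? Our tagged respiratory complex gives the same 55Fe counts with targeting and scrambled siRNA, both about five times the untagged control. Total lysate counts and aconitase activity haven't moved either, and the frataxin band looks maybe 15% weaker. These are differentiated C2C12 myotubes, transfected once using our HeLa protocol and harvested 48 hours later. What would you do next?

Most likely you haven't depleted frataxin enough to test its effect. A 15% change is within blot variation, cells tolerate much larger losses, and unchanged aconitase fits. Your fivefold window suggests the pull-down works, so I'd fix the knockdown without isotope.

1. Improve delivery first, because myotubes transfect much less readily than HeLa cells. Try RNAiMAX with 25 to 50 nM siRNA at the start of differentiation and again two days later. Include a proven siRNA against a housekeeping gene.
2. Check that the siRNA targets mouse Fxn, particularly if it came with the HeLa protocol, and compare two or three sequences.
3. Allow four to six days, since existing frataxin and assembled complexes turn over slowly.

Run qPCR at 48 hours to distinguish these. If neither transcript falls, blame delivery. If only the housekeeping transcript falls, change the frataxin siRNA. If Fxn mRNA falls but protein persists, wait longer.

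Repeat the labeling once frataxin is down by about 80% and aconitase has dropped, adding 55Fe after depletion and normalizing to recovered bait. Strong depletion can load mitochondria with iron, which may stick to the resin and mask cluster loss. This varies between labs, so check lysate and untagged counts under knockdown, and if they rise, test specificity by depleting the cluster-ligating subunits instead. If transfection stays poor, transduce myoblasts with an inducible lentiviral shRNA and induce after fusion, which also avoids disturbing differentiation.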